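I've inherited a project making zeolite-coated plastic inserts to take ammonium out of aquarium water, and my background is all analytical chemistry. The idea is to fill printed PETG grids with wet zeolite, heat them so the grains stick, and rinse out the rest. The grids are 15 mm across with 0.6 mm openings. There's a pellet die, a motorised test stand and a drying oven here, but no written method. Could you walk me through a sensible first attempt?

Start with clinoptilolite sieved below about 75 µm, mixed with water to a toothpaste consistency. Crush a spare grid and set a stop force safely below yield, checking overshoot on another. Put a weighed grid in a snug die, cover it with paste and press straight to that force at 100 to 200 mm/min. Slow pressing can fill poorly, probably because water escapes and the paste stiffens before entering. Your paste may need a different speed, so cut one open to check.

PETG softens around 80 °C, so heat filled grids at 90, 105 and 120 °C for 30 minutes once dry and at temperature. Cool, rinse until clear, dry at 45 °C and reweigh. Choose the setting that retains most zeolite with open holes. If little sticks despite good filling, try 10 °C hotter, lightly clamped.

Test overnight uptake from 5 mg/L ammonium nitrogen against a bare grid and an equivalent mass of loose zeolite. Use filter-sterilised aquarium water, since calcium and potassium compete, and expect only a few milligrams per gram of zeolite.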